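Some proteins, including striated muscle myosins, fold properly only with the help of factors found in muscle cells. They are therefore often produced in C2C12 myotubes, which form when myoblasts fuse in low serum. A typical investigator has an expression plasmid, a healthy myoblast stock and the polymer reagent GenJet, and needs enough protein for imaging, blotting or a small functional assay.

Transfect the myoblasts as an intact, nearly confluent layer, and begin differentiation that day. The manufacturer's procedure, in which trypsinized cells are treated in suspension and replated, leaves many cells rounded and produces few myotubes and little protein. Stress from detachment and concentrated polymer is a possible but unproven cause. Plating extra cells does not repair the defect, and transfecting mature myotubes is also ineffective.

For each 35 mm dish, proceed as follows.

1. Plate 300,000 myoblasts and allow roughly 36 hours to reach about 95% confluence.
2. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM, and hold for 15 minutes at room temperature.
3. Exchange the growth medium for a separate 200 µL of serum-free DMEM, then add the mixture dropwise. The mixture alone would barely cover the cells.
4. Keep the dish at 37°C for 20 minutes.
5. Add 2 mL warm growth medium and return it to the incubator for 3.5 hours.
6. Wash with PBS. Add 2 mL DMEM supplemented with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
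7. Feed daily and collect on day 7, when expression is leveling off. Older layers may detach.

A 60 mm dish takes 600,000 cells and 2.5 times the DNA and volumes.

Successful cultures show elongated myotubes in brightfield. Compare fluorescent fusions by imaging five random fields at fixed settings and multiplying fluorescent area by total intensity, then verify by Western blot.

The procedure rests on limited work with one myosin motor fragment, and the 3.5-hour interval may not be optimal. Establish the harvest day for each new construct with a time course. Full-length myosin is untested, and structural work will probably require viral delivery.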